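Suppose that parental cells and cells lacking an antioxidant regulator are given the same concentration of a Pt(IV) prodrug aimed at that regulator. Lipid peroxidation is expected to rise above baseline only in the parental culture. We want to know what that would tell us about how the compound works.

Assume, for illustration, that the rise above baseline is proportional to active drug. Then R = U × F × S, where U is uptake, F is the fraction activated by reduction, and S is the response per unit of active drug.

Using k for knockout and p for parental cells gives:

Rk/Rp = (Uk/Up) × (Fk/Fp) × (Sk/Sp).

Target dependence concerns the last factor, yet any of the three can pull the product towards zero. In liver cancer cells the prodrug response can vanish while cisplatin's remains. A smaller F is the likely, though unproven, reason, since the regulator also controls reductants.

Free cisplatin tests whether the knockout can respond at all. Labs obtain differing results here, so run it beside vehicle and prodrug in your own pair. It supplies neither U nor F. Glutathione cannot supply F either, because reduction can depend on protein cysteines.

Therefore, obtain U from total cellular platinum and F from freed ligand divided by freed ligand plus intact prodrug, assuming one retained ligand per molecule. Quantify both species by liquid chromatography–mass spectrometry at several times. Judge the target only once U × F is comparable between genotypes.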